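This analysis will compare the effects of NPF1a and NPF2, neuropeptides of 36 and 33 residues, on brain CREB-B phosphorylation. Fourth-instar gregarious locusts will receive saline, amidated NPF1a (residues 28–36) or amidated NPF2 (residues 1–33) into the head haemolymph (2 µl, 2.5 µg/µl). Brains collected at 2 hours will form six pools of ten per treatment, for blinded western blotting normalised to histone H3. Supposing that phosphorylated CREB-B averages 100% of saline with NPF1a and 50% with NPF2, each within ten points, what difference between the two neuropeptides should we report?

Let's imagine that we report a difference and later find that both neuropeptides lower phosphorylated CREB-B. Saline, blinding and H3 would all have looked fine, because none shows that the injected NPF1a was active. Working backwards, we reach the choice of peptides: NPF2 is complete, while NPF1a is only its last nine residues.

Could that shortening have removed the activity? NPF receptors depend chiefly on the amidated C-terminal RPRF end, which we have kept. In locusts, the C-terminal nonapeptide is also a naturally occurring, biologically active form of NPF1, so this is not an arbitrary fragment. Losing the upstream helix could reduce potency, but we have a generous margin. Each animal receives 5 µg, roughly 4.5 nmol of the short peptide against 1.3 nmol of NPF2. In something like 50–100 µl of haemolymph, that initially gives tens of micromolar, far above the usual concentrations for neuropeptide receptor activation. A moderate loss of affinity would be unlikely to erase the response.

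We should also consider exposure. The short peptide may be degraded faster, and only some of either peptide will enter the brain, so a brief response could have ended by two hours. Its molar excess and smaller size partly offset that concern, but our conclusion must stay tied to the sampling time.

We should report that NPF2 lowered brain phosphorylated CREB-B by about 50% at two hours, whereas NPF1a(28–36) produced no detectable change, a difference of about 50 percentage points at equal mass doses. The likeliest reading is that the two signals regulate CREB-B differently under these conditions. We should name the NPF1a form explicitly and give both molar doses. Extending the negative result to the 36-residue form, or to other times, would require testing those directly.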